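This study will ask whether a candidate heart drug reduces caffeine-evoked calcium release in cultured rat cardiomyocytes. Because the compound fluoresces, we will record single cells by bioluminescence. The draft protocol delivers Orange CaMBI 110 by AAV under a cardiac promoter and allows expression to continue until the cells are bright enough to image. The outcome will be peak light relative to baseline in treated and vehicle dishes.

We will amend the draft to start with BRIC and its substrate, diphenylterazine. In cultured mouse neurons and HeLa cells, overexpressed Orange CaMBI 110 forms fluorescent puncta, and affected cells produce little bioluminescence and no response to stimulation. BRIC stays free of puncta in both and responds more strongly. Whether cardiomyocytes behave alike is unsettled, but if they do, an open-ended wait could produce silent cells that we would misread as drug inhibition.

A pilot will confirm that BRIC reports caffeine responses and set the substrate concentration, taking the 40 µM used for HeLa cells and the 100 µM used for neurons as starting points.

Should any arm require Orange CaMBI 110, we will not assume that the neuronal day 4 window transfers. We will count punctate and diffuse cells by fluorescence on days 3, 4 and 5 after transduction, and compare both kinds within one field of a sister dish given furimazine and then caffeine. We will record while most cells remain diffuse and responsive, exclude punctate cells before opening the traces, and report the excluded fraction for each treatment.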